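It is tempting to count every axonless neuron as proof that a treatment blocks regrowth. In rat sensory cultures, however, a fragment used to displace the protein AKAP9 from the Golgi also reduces survival over several days, possibly by accumulating there. Some apparent failures to regrow are deaths.

A similar error arises when barium chloride is injected into mouse muscle to activate its stem cells. The chemical kills many of those very cells, and larger volumes kill more and delay division. Activation looks sluggish because of the means used to provoke it.

In each case, the tool harms the responding population, and the harm resembles a biological finding.

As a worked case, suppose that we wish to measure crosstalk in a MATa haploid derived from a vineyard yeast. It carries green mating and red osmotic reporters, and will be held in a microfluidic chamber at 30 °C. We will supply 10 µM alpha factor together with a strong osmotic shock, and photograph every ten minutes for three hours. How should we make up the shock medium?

Here the tool is the double stimulus and the population at risk is the trapped yeast. Dead cells stop making reporter and can acquire red fluorescence, so losses would exaggerate the suppression of mating. Unlike the muscle case, a smaller insult is not the first remedy, because the identity of the solute matters.

In laboratory budding yeast, two hours with this pheromone dose kills about one-third in 1 M sorbitol, but about 6% in 0.75 M KCl, although the latter is the stronger shock. The mechanism is unknown, and a vineyard strain under flow may behave differently.

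Start with synthetic complete medium containing 0.75 M KCl (0.56 g per 10 mL) and 10 µM alpha factor. In pilot chambers, test neither stimulus, each alone and both, staining with 0.01% methylene blue at two and three hours. Include reporter-free cells, which should reveal spurious red. Analyse survivors only, and report the fraction excluded.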